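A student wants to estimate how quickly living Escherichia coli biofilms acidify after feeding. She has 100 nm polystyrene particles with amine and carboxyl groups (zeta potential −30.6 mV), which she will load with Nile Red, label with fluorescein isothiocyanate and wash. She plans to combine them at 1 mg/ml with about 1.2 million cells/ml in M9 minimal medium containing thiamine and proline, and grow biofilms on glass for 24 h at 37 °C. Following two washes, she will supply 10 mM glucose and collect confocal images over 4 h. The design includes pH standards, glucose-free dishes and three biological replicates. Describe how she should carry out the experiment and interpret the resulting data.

Before we trust the sensor, let's ask whether a day with it could kill the cells. Polystyrene particles damage bacteria chiefly when a positive surface binds and disrupts the negative envelope. These carry amines, but their net potential is −30.6 mV, they are too large to cross the envelope, and washing removes free dye and solvent. Killing on a scale that would change acidification is therefore unlikely.

Could repeated imaging mimic acid by bleaching fluorescein? A one-unit fall from pH 7 would require losing roughly half the signal or more. Gentle illumination should cost far less, and identically imaged glucose-free dishes will reveal any drift.

So we can go ahead as planned. We grow the biofilms with the particles, wash gently twice, and use the same lightly buffered saline for all dishes, since full-strength M9 would blunt the change. At 37 °C we take a baseline stack, add 10 mM glucose, and image both dyes sequentially, every five minutes or so initially and every half hour later. With unchanged settings, we calibrate the particles from about pH 4 to 8, then convert background-subtracted fluorescein/Nile Red ratios to pH. For each culture we report the initial slope, total fall and time to half that fall, treating values below about 5 cautiously because the response flattens. We expect fed biofilms to acidify over tens of minutes to hours while unfed ones stay nearly steady, and that difference measures glucose-driven extracellular acidification in this buffer.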